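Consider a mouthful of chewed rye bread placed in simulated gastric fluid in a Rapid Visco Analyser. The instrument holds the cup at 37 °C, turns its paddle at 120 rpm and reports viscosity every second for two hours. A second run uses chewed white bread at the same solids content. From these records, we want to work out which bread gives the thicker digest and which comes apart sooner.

A ranking taken straight from these records could mistake the drag of an unmixed lump for the viscosity of a digest. The remedy follows from how the signal arises.

The instrument converts paddle torque into viscosity, assuming evenly mixed contents. A cohesive bolus, however, can slide along the smooth wall and travel with the paddle. It then deforms little and disperses late, causing an error of unknown size and sign.

Breaking it requires an opposing force from something stationary. Therefore, keep the standard paddle and rerun with three vertical plastic baffles, each 1 × 1 × 50 mm, fixed to the wall 120° apart. The minimum clearance becomes 1.9 − 1 = 0.9 mm, or about 1 mm. Confirm free rotation, and check by eye that the lump disperses.

Large fragments now catch briefly, so the signal becomes a baseline plus spikes. The final baseline ranks thickness, although only comparatively, since the calibrated geometry has changed. Spikes should cease as large fragments disappear, so their ending in the unsmoothed record qualitatively indicates which bread disintegrates sooner.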